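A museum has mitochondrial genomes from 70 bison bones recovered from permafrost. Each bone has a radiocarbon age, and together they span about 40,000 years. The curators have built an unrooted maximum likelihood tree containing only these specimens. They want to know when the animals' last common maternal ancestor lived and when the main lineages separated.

Suppose substitutions accumulate at a constant rate μ per genome. A branch lasting d years then carries l ~ Poisson(μd) substitutions.

Summing from a root at time t₀ to a bone of date t gives an expected distance of μ(t − t₀). This suggests choosing the root that gives the best regression of distance on date, as TreeTime and rtt do. However, two bones sharing s years of that path have distances with covariance μs. Regression treats them as independent, and can select the wrong root even under a perfect clock. Nearby branches are then forced into durations that contradict their counts.

Given the durations, it is the branch counts that are independent, so the likelihood is a product over branches:

L = ∏ exp(−μd)(μd)^l / l!

Moving the root changes this product, so the root should be estimated together with the dates. BactDating, treedater and LSD each search for it within their dating fit. With branch lengths in substitutions, run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

The same model supplies a check: counts simulated on the dated bison tree should resemble those observed.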